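A pharmacologist would naturally assume that the sickest mouse has the highest blood markers of heart injury. Yet when illness follows a dose by several days, the markers can rise and return to normal while the animal still looks well, probably because leakage subsides and the blood clears them. An obvious outward sign can thus arrive long after the molecules that announced it have left.

Consider a bacterial case.

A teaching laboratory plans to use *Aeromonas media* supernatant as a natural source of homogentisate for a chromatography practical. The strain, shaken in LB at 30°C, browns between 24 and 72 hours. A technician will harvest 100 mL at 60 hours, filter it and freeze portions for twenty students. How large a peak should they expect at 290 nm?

The harvest is set at a time when a slow, visible consequence is well advanced, but the thing wanted is its forerunner. If a forerunner is removed faster than it is replaced, it can dwindle while the consequence grows.

Here homogentisate takes the place of the blood marker, and browning that of illness. The chemistry differs: homogentisate probably oxidizes quickly into products that go on polymerizing. The students should expect little or no peak, and might blame their technique.

The remedy differs too. Heart markers are sought before signs appear, whereas homogentisate is scarce twelve hours before browning and peaks as colour first becomes visible. Harvest at that first tint, here about 24 hours, following the flask rather than the clock. Remove the cells, add 100 µL of glacial acetic acid per mL, centrifuge again and freeze the portions at −20°C.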